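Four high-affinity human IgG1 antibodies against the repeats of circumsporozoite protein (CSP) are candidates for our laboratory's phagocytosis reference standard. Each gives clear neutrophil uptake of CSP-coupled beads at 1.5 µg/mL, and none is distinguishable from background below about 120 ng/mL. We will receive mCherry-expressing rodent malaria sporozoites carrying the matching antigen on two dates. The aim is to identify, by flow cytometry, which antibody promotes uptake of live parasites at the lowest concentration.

The natural first choice would be to bracket 1.5 µg/mL, since that works on beads. However, potent CSP antibodies can drive live-parasite uptake at only a few ng/mL, so all four might look alike there, and some might kill sporozoites directly.

The first delivery will instead be tested downward from the bead threshold, at 120, 24, 4.8, 0.96, 0.19 and 0.038 ng/mL, with a no-antibody baseline. Every well will hold 10,000 salivary gland sporozoites in 40 µL, keeping the antibody supply per parasite consistent at each dose. After 25 minutes at 37°C, we will add equally many neutrophils, centrifuge, and incubate for 25 further minutes. Leftover parasites will go to anti-human IgG staining, an Fc-silent control and a top-dose viability check without neutrophils.

Because little is known about live-assay midpoints, this run serves to locate them. For the second delivery, we will lower any series that stays high, extend any still climbing while checking viability, and narrow the steps around each midpoint found. Selection will rest on these live curves, since close bead rankings may not carry over.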